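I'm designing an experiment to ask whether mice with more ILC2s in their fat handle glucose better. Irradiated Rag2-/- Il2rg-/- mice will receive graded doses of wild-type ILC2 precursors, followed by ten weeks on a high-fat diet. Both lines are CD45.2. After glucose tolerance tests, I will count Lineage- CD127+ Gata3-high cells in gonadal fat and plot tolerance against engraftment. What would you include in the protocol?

Above all, find out what your engraftment measure reads when nothing has been transferred. Lungs from at least one colony of these mice contain a small number of host cells that fit your gate but lack ST2 and CD25. This is not seen in every lab, and fat may or may not behave like lung. If it does, failed grafts could look like modest ones, distorting the low end of your plot.

1. **Add a zero-dose group.** Give it the same irradiation, diet and time on study. About three mice will do for the staining check, though the metabolic comparison will need a full group.
2. **Stain its fat beside wild-type fat.** Use viability, CD45, Lineage, CD127, Gata3, RORγt, ST2 and CD25, with fluorescence-minus-one controls. Match the digestion and event numbers to the recipients.
3. **Read the baseline first.** A clear population in wild type and none at zero dose means background is negligible. Your planned gate then stands, with the control retained. Otherwise, count the host cells and inspect their ST2 and CD25.
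4. **If they lack both markers, try requiring both.** Apply this to Lineage- CD127+ Gata3-high RORγt- cells, setting thresholds against the zero-dose mice. The approach is usable for mature lung ILC2s six weeks after marrow transfer. In obese fat it is only a candidate, which you can test against a donor label.
5. **Tally cells missing either marker separately.** Leave their origin open, because donor ILC2s could fail the gate too.
6. **Establish origin directly where needed.** Use a label or genotype sorted cells if host cells carry the markers, if counts approach baseline, or if the relationship depends on marker-negative cells.
7. **Repeat the check** for any other depot, diet or colony.

Your lowest doses are meant to give sparse engraftment, so I would use CD45.1 donors from the outset, keep the zero-dose group, and plot glucose tolerance against CD45.1+ ILC2 numbers.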